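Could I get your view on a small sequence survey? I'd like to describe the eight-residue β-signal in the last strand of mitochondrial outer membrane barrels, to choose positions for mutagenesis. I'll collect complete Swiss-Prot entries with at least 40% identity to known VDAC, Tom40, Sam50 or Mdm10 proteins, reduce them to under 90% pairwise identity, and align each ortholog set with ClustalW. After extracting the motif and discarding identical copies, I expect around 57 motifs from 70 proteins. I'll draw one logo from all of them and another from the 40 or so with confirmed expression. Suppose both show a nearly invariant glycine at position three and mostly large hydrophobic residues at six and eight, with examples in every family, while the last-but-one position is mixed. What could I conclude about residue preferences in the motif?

A logo responds to residue counts in aligned columns, so I first ask whether shared ancestry alone could produce these. A 90% cutoff leaves plenty of relatives, and 57 motifs are fewer than 57 independent observations. The expression-confirmed logo is a subset, so it adds little independent support.

If there were no common preference, though, I would expect one abundant family to supply the glycine while the others showed something else. Here it is nearly invariant, and the pattern appears in all four families, including the very distant Sam50. The mixed seventh position also shows that these sequences have had time to vary. Uneven sampling could alter letter heights, but is unlikely to have created the pattern.

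Could ordinary strand structure give the same signal? Lipid-facing residues alternate, which may partly explain six and eight. That limits what I can say about their role, but they remain real preferences.

I would conclude that, across these families, the motif strongly prefers glycine at three and large hydrophobic residues at six and eight, with no clear preference at seven. Mutate three, six and eight, using seven as a comparison likely to tolerate change. Whether they act in SAM recognition or barrel stability is for the mutants to establish.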